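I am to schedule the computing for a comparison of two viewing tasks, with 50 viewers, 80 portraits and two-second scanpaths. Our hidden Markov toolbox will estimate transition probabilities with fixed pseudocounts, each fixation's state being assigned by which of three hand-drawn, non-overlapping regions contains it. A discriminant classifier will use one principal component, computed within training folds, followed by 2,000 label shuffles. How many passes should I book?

Overfitting is the obvious worry, but a single feature derived from training data leaves little room for it.

What catches my eye is that all those shuffles reuse one set of fits. Repeats are blind to any choice they share. In vesicle fusion assays, replicates can agree while swapping the dyes between vesicle populations changes the signal, possibly through dye transfer without fusion. For scanpath models that must discover their own states, the shared choice is the random seed, which can decide significance without the permutation test showing it.

That requires a search with several possible endpoints, though. My states are assigned beforehand, so estimation amounts to counting transitions, and every seed would return the same numbers. I'll book one pass: fit once, cross-validate, and run the 2,000 shuffles at the participant level.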